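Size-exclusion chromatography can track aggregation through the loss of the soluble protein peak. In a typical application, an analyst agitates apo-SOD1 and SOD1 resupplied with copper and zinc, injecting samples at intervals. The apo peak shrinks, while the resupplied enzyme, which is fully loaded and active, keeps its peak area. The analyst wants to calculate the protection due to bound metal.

Peak loss reflects everything a preparation has undergone. Added copper fills sites but can also permanently oxidize free cysteines. Thus, schematically, observed protection = binding effect + modification effect.

Metal content and activity can be normal either way, so neither isolates binding. The second term is uncertain and must be tested. Compare thiols with never-stripped enzyme by maleimide-PEG gel shift, then remove the resupplied metals and repeat the chromatography. If thiols persist and peak loss resumes, assign the protection to binding. Otherwise, bypass reconstitution by comparing never-stripped with apo-enzyme, stating the measured occupancy.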